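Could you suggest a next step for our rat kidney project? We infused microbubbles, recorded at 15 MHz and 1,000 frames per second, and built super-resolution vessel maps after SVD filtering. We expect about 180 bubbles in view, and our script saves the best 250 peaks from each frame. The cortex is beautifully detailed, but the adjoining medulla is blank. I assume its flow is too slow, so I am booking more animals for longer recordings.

Before booking animals, rerun one recording with the 250-peak limit removed and everything else unchanged. Although 250 exceeds your bubble estimate, cortical echoes, clutter and noise may fill every slot ahead of dim medullary bubbles. Compare the medulla with a vessel-free area, such as the coupling gel. Coherent vessels above that background mean processing erased them. Don't measure this map, because it also admits false positions. For quantification, suppress clutter and noise before localizing, with no routinely reached limit. Investigate slow flow if the medulla stays empty.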